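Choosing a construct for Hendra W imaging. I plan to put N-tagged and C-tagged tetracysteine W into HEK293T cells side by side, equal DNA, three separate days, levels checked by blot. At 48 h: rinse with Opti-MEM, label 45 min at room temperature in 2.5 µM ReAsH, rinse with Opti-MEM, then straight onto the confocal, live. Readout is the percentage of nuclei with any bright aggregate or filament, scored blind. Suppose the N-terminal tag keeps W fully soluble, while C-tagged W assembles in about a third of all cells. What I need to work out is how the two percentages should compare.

The obvious expectation is roughly 33% positive nuclei for C-tagged W and close to zero for N-tagged W. Could off-target ReAsH blur that? Without a dithiol wash, some dye will remain on cellular thiols and hydrophobic sites. To erase the difference, though, it would have to mimic or hide bright assemblies inside many nuclei. This background is mostly diffuse or cytoplasmic, or comes from visibly dying cells, and confocal sectioning separates it well from nuclear filaments. An occasional miscounted nucleolus would affect both constructs alike under blind scoring. The expectation holds: C-tagged W should score about a third, and N-tagged W a few percent at most, with otherwise diffuse staining.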